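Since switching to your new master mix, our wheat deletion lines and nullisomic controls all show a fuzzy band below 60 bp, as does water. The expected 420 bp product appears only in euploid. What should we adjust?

The fuzzy band is almost certainly primer dimer, and your assay is still giving the right answer. It appears in water, so it doesn't depend on wheat DNA, and it is far too small to be your target. A 420 bp product in euploid alone is what you'd expect if the marker lies in the region those lines lack. You can keep scoring that band and adjust nothing, provided it is strong and the negative DNAs amplify with a control primer pair.

Mixes differ in magnesium, salts and enzyme activity, so a switch can bring out dimers from primers that previously looked clean. They are often strongest where there is no target to compete for reagents.

If you'd like to remove the band, first lower each primer to about 0.2 micromolar, or 0.1 to 0.15 if you're already there. Unless the mix is hot start, assemble reactions on ice and load them into a preheated block, because dimers often begin during setup. Next, run an annealing gradient from your current temperature to about 6 degrees above it, using euploid, one nullisomic and water. Choose the highest temperature that still gives a strong 420 bp band, and keep to 30 to 35 cycles. A 2% gel will separate the two comfortably.

Should the dimer persist and weaken your product, try a hot start formulation, or redesign the primers to avoid complementary 3 prime ends. It also matters if you move to SYBR detection, where dimer gives a signal and you'd need a melt curve to distinguish it.

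The one result that would change my view is a missing 420 bp band in a line known to retain the locus. In that case, run that DNA with the old and new mixes side by side, including a fivefold dilution to check for inhibitors. Including one such line on each run is a useful safeguard against false deletion calls.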